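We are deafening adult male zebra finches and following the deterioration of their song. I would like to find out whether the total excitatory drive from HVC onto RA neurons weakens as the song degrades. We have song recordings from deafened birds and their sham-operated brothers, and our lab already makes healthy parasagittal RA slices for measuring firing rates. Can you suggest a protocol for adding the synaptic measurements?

Your preparation needs one important change. Firing properties depend little on long axons, but a tract-evoked current includes only fibers that run unbroken from electrode to cell. Although HVC and RA sit about equally far from the midline, their connecting axons need not stay in a parasagittal sheet. An oblique cut can keep connections that your usual slices lose.

1. Make a vibratome platform that slopes at about 26°.
2. Bisect the brain along the midline. Glue the cut face of each hemisphere to the slope, with the dorsal side toward the bottom.
3. Cut 300 µm slices. Keep the one with the most incoming HVC fibers and the largest RA profile, over 600 µm across.
4. Place the stimulating electrode on the tract about 1 mm dorsal to RA. Block fast inhibition and clamp cells at −70 mV.
5. Raise the stimulus until the current levels off. That current is your measure of total drive, provided that three times the intensity produces no further growth.
6. Also find an intensity at which 25–75% of trials fail, and average the successes to get the single-fiber current.
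7. To estimate input number, divide each cell's maximum by the mean single-fiber current from birds of the same age and treatment. This assumes linear summation and gives a lower bound.

Before using any deafened birds, test the plane in a few unoperated males, because the angle rests on one laboratory's unquantified observation. Slice one side of each brain flat and the other on the ramp, and record under identical conditions. Prefer the plane that gives larger maximal currents while single-fiber currents stay similar. Should the ramp bring no benefit, confirm which way it faces and try slightly steeper and shallower slopes.

Mount deafened and sham brains identically thereafter. Otherwise, axons lost to the blade could be read as an effect of hearing loss.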